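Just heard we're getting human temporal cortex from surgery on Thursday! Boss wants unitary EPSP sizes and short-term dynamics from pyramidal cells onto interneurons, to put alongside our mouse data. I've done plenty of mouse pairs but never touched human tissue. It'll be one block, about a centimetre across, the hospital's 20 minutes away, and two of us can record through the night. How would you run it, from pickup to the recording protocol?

Match your mouse recording conditions, and rehearse the pickup beforehand. Confirm ethics, consent and biosafety arrangements now, including hepatitis B cover, and treat the tissue as potentially infectious.

1. Bring sealed, ice-cold, freshly carbogenated NMDG or sucrose cutting solution, and have the block immersed in theatre. Note resection time, location, pathology, age and medication.
2. Ease off the pia if it comes readily, and cut 350 µm slices perpendicular to the surface to preserve dendrites.
3. Recover at 34 °C, about 12 minutes for NMDG or 30 for sucrose, then rest for an hour at room temperature. Use two holding chambers and refresh the solution every few hours.
4. Record in the same layer as in mouse, with identical calcium, temperature and internal, plus 0.2 to 0.5% biocytin. Target small somata without apical dendrites within 100 µm of the pyramid.
5. Hold interneurons near your usual potential and collect 30 to 50 paired-pulse sweeps, 10 seconds apart. Follow with your mouse trains, or eight pulses at 10, 20 and 50 Hz with a recovery pulse at 500 ms.
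6. Save firing patterns and fix the slices, since interneuron type strongly affects dynamics.

Log each cell's break-in and compare species at matched times from the pyramid's, because at some rat synapses presynaptic dialysis gradually enlarges EPSPs and lowers the paired-pulse ratio. This may not hold in human or mouse, so repeat the paired pulses after 30 minutes in a few pairs, and report early and late values separately if they drift.

Human unitary EPSPs can fire interneurons, so hyperpolarise if necessary and note it. Stagger your breaks, log time since resection, and if connections are scarce, keep the interneuron and swap pyramids.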